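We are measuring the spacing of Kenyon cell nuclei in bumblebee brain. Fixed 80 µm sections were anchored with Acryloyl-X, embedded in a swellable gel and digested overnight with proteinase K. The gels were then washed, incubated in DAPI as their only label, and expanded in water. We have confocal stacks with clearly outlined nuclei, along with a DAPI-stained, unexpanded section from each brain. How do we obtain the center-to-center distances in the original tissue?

Start with how the image forms. If a label supplies fluorescence density F before embedding, and a fraction r survives gelation and digestion, linear expansion by E leaves rF/E³. Antibodies applied before embedding suffer both loss and dilution. In that case, repeating the primary and secondary incubations after digestion can substantially improve a dim image.

Here the only label is DAPI, and it entered after digestion. It never underwent the treatments that r describes, and there is no antibody signal to restore. The nuclei are clearly outlined despite dilution, so analyze the existing stacks as usual.

Uniform swelling turns every original length L into EL. Nuclear diameters obey the same relation, which gives the calibration:

E = mean expanded nuclear diameter / mean unexpanded nuclear diameter.

Measure ten Kenyon cell nuclei of the same type in each gel and ten in its matching unexpanded section. Locate the nuclear centers in three dimensions, then calculate original spacing = measured spacing / E. Use each specimen's own factor, because gels swell by different amounts.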